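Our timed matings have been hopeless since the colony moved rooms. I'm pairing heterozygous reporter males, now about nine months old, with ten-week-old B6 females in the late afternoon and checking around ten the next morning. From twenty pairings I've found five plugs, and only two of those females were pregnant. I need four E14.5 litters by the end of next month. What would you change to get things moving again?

I'd bring in younger males and pair only females in proestrus or estrus. Nine-month-old studs can be slowing down, and a move often depresses breeding for several weeks. Use hets aged three to five months if you have them, housed singly for a week. Otherwise, favor the two that sired pregnancies.

Give the females soiled male bedding three days beforehand, pick those with a swollen, pink, moist opening, and put them into the male's cage, avoiding a fresh cage change. Check within an hour of lights-on, because plugs can fall out by ten. Look over your earlier unplugged females too, as some may be pregnant.

Ask the facility this week to verify that the room really stays dark overnight and that the light schedule matches the old one. Move the cages away from doors and vibration.

At your current rate, four litters would take forty pairings, so aim for about twelve plugs from 25 to 30 selected females over the next two weeks. Weigh them at pairing, since a gain of 2 g or more by E8.5 to E10.5 usually means pregnancy. Your last useful plug is fourteen days before the deadline, so if the first week is poor, ask about IVF with timed embryo transfer.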